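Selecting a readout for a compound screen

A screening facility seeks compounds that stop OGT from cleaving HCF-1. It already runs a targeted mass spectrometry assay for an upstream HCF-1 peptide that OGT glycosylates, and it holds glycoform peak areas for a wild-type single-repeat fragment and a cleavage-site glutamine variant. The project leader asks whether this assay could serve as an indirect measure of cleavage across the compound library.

The assay can report cleavage only if preventing cleavage changes glycosylation. The glutamine variant cannot establish this. Its repeat binds UDP-GlcNAc-loaded OGT unusually tightly and probably withholds the enzyme from upstream sites. Its reduced glycosylation could thus appear to validate a screen that would miss selective cleavage inhibitors.

Validate with a repeat that OGT cannot dock on. Retain glutamate 10 and exchange threonines 17, 19, 21 and 22 for alanine. Corroborate this with a fragment lacking the repeat, and verify that neither is cleaved. The upstream region can still attract OGT in both.

Calculate each glycoform's fraction as its peak area divided by the summed areas of all forms of that peptide, including the sugar-free form. Compare both constructs with separately isolated wild-type precursor and product. Similar distributions, which are expected here, mean the facility should measure cleavage directly. A shift in both constructs would still require excluding lost recruitment.

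These expectations rest on few experiments and mainly one peptide, so judge differences against the facility's own replicate scatter.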